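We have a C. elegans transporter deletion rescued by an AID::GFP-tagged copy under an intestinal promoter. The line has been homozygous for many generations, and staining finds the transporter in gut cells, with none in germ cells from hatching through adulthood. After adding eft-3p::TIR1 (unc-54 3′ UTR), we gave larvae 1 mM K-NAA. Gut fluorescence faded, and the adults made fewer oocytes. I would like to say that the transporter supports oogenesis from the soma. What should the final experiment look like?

Your interpretation is sound, and a conventional depletion experiment will support it.

This driver becomes ambiguous when a tagged protein is present in both soma and germ line. It can then deplete both pools, so a somatic claim requires germ cell measurements and a comparison of germline-only with single-tissue somatic depletion. In your strain, the only source of transporter is the intestinal transgene, and germ cells lack the protein throughout treatment. There is no germline pool to lose.

I would run the final experiment as follows.

1. Synchronize the rescued strain with and without TIR1. Split each between 1 mM K-NAA plates and untreated plates at hatching, keeping food and temperature the same.
2. Include wild-type worms and the unrescued deletion, to show how complete the rescue is and what full loss looks like.
3. Image the intestine at the scoring stage with fixed settings. Gut granules autofluoresce, so obtain background from animals with the driver but no tag.
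4. Calculate the fraction remaining as (test − background)/(reference − background), with tagged animals lacking TIR1 as the reference. Include untreated TIR1 animals, since the driver can cause some somatic degradation without auxin.
5. Count oocytes per gonad arm, blind to condition. Match animals by developmental stage so that slow growth is not mistaken for an oogenesis defect.
6. Repeat on separate days, and test whether auxin lowers the count more in animals with TIR1 than in those without it.

If it does, report that transporter made in the intestine supports oogenesis non-autonomously. A sun-1p::TIR1 cross would add nothing to that conclusion.

Revisit the issue only if you move to an endogenous tag that is also expressed in germ cells. Germline depletion by eft-3p::TIR1 rests on thin evidence, with mixed results between laboratories, so check germ cell fluorescence in that new strain.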